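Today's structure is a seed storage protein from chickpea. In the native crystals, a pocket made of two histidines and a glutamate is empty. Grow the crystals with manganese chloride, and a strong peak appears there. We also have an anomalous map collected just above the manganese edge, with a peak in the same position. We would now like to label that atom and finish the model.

Histidines with a carboxylate make a good zinc site, and zinc generally outcompetes manganese for them. It can arrive with reagents, labware or the protein, and may dominate even a pocket that fills only with manganese chloride. Our map cannot exclude that mixture. So record an emission spectrum at about 12 keV, then collect anomalous data from one crystal below and above the edges of manganese, zinc and any other metal detected. Scale the pocket's peak to the sulfur peaks in each map. Every element whose edge produces a jump belongs in your assignment.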